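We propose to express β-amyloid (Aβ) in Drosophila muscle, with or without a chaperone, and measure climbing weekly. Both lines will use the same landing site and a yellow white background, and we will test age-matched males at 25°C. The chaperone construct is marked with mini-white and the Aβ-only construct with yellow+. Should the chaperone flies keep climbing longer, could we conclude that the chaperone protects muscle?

Review: Most readers will ask about position effects, but the shared landing site answers that. My concern is that the gene used to identify each line changes along with the gene under test. Identifying genes can have effects of their own, and the comparison credits these to whatever was meant to differ. Here, any climbing advantage of mini-white over yellow+ would be reported as chaperone protection.

For these flies that is only a suspicion, and I can't give its direction. In C. elegans with inducible muscle Aβ, however, strains marked with rol-6(su1006) paralyze later than those marked with intestinal GFP, despite their abnormal rolling gait. Nobody knows why, and paralysis should be compared only between strains sharing a marker.

Please adopt that rule before claiming protection. Rebuild the Aβ-only line with mini-white at the same site, and test both lines together in three independent runs. A real benefit should persist against that reference.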